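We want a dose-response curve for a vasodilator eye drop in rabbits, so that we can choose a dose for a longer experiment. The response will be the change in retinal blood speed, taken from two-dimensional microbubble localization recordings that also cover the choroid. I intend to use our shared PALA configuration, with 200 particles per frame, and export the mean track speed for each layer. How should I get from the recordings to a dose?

First make sure that your retinal tracks come from retinal vessels. In the rabbit eye, PALA capped at 200 detections per frame can erase that whole layer, even when you expect fewer bubbles than the cap allows. A curve fitted to whatever remains in the region could make an active drug look useless.

1. Save the raw frames from a baseline and a treated recording. Reconstruct each with your shared configuration, and again with only the cap removed.

2. Log detections per frame and compare the retina with the avascular vitreous. If coherent vessels emerge above that background, the cap hid them. If the layer stays absent, check filters, imaging plane, sensitivity and true perfusion before dosing more animals.

3. Keep uncapped PALA speeds out of the curve. That reconstruction has too many false localizations for reliable measurement.

4. Adopt the following pipeline, which gives distinct retinal and choroidal vessels with low background at 15.625 MHz and 1,000 frames per second. Register frames by phase correlation. Apply singular value decomposition filtering with an adaptive cutoff over 800 frames, then a 50 Hz high-pass filter. Subtract the standard deviation of vitreous intensity from the whole dataset, split the signal by flow direction, and localize with a 3 × 3 pixel Gaussian kernel. Link detections by Kuhn-Munkres assignment and keep tracks of at least 10 consecutive frames. The benefit belongs to the whole package, so copy all of it before changing anything.

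5. Confirm that the two beds are distinct and the vitreous is quiet, then lock the settings for vehicle and all doses.

6. Calculate each eye's percentage change as 100 × (treated speed − baseline speed) / baseline speed.

Fit those changes against dose, accounting for repeated measurements within animals, and choose your dose from that curve.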